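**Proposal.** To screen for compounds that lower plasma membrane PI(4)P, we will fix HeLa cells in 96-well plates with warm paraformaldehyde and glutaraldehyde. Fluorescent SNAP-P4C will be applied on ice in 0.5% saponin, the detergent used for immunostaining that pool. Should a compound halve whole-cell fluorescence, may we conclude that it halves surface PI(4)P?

**Review.** The readout has no spatial information, so it relies on a selectivity borrowed from a different reagent. What one detector overlooks, its replacement may see perfectly well. Any internal lipid seen by your probe would be counted as surface lipid, so a Golgi-acting compound could become a false hit, while true hits would look too weak.

In fact, although antibodies need a separate digitonin protocol for the Golgi, SNAP-P4C under your conditions stains Golgi and endosomes along with the plasma membrane. Why is unknown. Halved fluorescence therefore cannot identify the affected pool.

Retain the staining, but image the wells with markers for all three compartments and score each separately. Include controls at 100 nM for 30 minutes: GSK-A1 should mainly lower the surface score, PI4KIIIβ-IN-10 the Golgi score, and PI-273 the endosomal score with some Golgi loss.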